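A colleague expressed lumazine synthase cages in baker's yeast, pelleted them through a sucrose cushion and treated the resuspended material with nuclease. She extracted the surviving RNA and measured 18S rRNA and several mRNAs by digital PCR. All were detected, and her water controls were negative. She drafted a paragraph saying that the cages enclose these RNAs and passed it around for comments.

The claim is premature, because cellular complexes also pellet and can protect RNA without any cage. Water cannot reveal that contribution. She should take equal numbers of empty-vector and producing yeast through the same cushion, digestion and extraction, ideally in three independent pairs, resuspending even an invisible pellet. For each target, she should divide copies in the cage sample by copies in an equal volume of the control. Only reproducibly enriched RNAs become candidates, and their enclosure still needs testing. Ratios near one mean she cannot distinguish cargo from background.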